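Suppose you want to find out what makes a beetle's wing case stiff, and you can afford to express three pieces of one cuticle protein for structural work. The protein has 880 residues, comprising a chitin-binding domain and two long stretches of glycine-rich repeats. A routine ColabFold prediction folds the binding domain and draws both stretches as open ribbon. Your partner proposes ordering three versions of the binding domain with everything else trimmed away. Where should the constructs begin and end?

Those boundaries depend on whether the ribbon means anything, so first plot how many sequences align at each residue. If the count collapses at the repeats, you may be about to discard a folded region because MMseqs2, the default search, missed its matches. AlphaFold2 tends to draw unaligned repeats as coil.

Before ordering, give the unmasked sequence to Jackhmmer. At under 1,000 residues, it can stay whole. Pool hits from UniRef90, small BFD and MGnify, requiring 20% identity and 50% coverage, and loosen the coverage if the binding domain loses its relatives. Sequence counts can rise a few hundredfold. Confirm that the repeats benefited, then build five Amber-relaxed models using eight ensemble passes.

Does the same topology appear in separate runs and in both stretches? If so, spend a construct on one intact repeat domain, even with pLDDT around 50. This remedy has had little testing, and the fold could be invented, which your construct will let you check by NMR or diffraction. If well-covered repeats remain coil, trimming is easier to defend.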